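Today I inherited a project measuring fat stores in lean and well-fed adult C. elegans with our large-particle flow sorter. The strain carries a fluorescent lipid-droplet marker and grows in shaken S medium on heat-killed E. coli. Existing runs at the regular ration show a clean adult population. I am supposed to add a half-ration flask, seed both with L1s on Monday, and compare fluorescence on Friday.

Friday's lean sample might contain only dauers. Halving heat-killed food can arrest larvae, even though live food can stand around thirtyfold dilution, and gating on the few adults would select atypical animals. I will grow everyone on the regular ration, wash them as young adults, and halve the food then, moving the measurement later. That tight margin is not well established, so our batch may be more forgiving. Still, before underfeeding any L1s, I would need a week's pilot showing that nearly all reach adulthood on half of this food.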